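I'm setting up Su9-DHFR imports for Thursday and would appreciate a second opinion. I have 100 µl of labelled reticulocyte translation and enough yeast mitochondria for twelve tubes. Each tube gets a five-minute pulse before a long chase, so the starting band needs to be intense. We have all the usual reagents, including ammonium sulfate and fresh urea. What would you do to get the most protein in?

I would leave both of those reagents out of the main experiment. Unfolding DHFR sounds helpful, but with a powerful presequence like Su9, salting out the protein and taking it up in urea can cost you import. The likely cause is removal of targeting factors supplied by the lysate, though this is unproven for Su9.

Give 50 µg of mitochondria per tube ten minutes at 30°C in import buffer with ATP and NADH, each at 2 mM. Then pipette in neat lysate and mix straight away. Beforehand, work upward from 1% lysate, adjusting mitochondria too, until the signal stops rising. Stop each pulse with nine volumes of ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Only a handful of fusions support this advice, so try a denatured aliquot alongside an untreated one before Thursday, using your five-minute pulse. Digest both with proteinase K, and run uncoupled controls because folded DHFR may survive outside. Stay with neat lysate unless the denatured aliquot gives more protected mature protein in absolute terms.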